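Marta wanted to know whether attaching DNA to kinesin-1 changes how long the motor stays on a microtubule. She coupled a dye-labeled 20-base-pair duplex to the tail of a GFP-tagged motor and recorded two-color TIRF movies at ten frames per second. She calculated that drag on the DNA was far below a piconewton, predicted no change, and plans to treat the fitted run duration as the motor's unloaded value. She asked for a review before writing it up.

The usual approach is to show that drag is negligible and conclude that runs are unaffected. Its flaw is that a cargo can also matter through diffusion. Kilobases of freely trailing DNA keep a detached motor near the microtubule long enough that it may rebind unseen, merging consecutive runs. For kinesin-1 with 3 kb, a tentative allowance is 35-50% longer runs.

That problem requires a cargo that diffuses much more slowly than the motor. Marta's duplex has only 20 base pairs. It is about 7 nm long and weighs about 13 kDa, a small fraction of the motor's mass. The complex diffuses away at nearly the same rate as the bare motor, so her reasoning holds and she should proceed as usual.

1. Trace the runs on kymographs, excluding stationary spots and bright aggregates. Use the DNA channel to identify the motors that carry the duplex, since those are the subject of her question.

2. Choose a minimum duration that can be detected reliably, such as three frames, and apply it to motors with and without DNA.

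3. Fit an exponential above that cutoff. When all runs are complete, the estimated mean is the average observed duration minus the cutoff.

4. Treat runs that reach a microtubule end or the last frame as censored. In that case, sum the time beyond the cutoff over all runs and divide by the number of runs that ended before either boundary.

5. Measure bleaching on immobilized motors under the same illumination. If it is appreciable, subtract the rate of signal loss from the fitted rate.

6. Bootstrap the runs to obtain 95% confidence intervals, and report the durations together with the velocities.

Marta can use the result as her unloaded run duration. She needs no allowance for cargo-induced rebinding and no series of DNA lengths.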